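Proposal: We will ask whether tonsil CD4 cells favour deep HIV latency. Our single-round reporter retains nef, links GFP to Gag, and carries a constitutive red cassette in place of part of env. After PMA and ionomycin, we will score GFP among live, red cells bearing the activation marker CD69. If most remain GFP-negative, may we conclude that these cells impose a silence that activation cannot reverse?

Review: Many readers will ask whether stimulation failed, but scoring CD69-positive cells addresses that.

My concern is that a region has been overwritten because one of its functions is unwanted. Other functions that depend on the region can fail too, and their failure is then misassigned. Antibody mappers meet this when they restore a sugar to cover one site on HIV's envelope. The mutation also blocks antibodies to an adjacent site, inflating the apparent importance of the first.

Your overwritten region falls within the intron separating the tat/rev coding exons. A promoter cassette there can leave too little Tat for transcription and too little Rev to export the Gag-linked message. The resulting artificial latency can withstand PMA and ionomycin, so you could obtain exactly this result without tonsil cells doing anything special.

Please use a reporter with the cassette downstream of the second exons, even at the price of Nef. Groups disagree about the placement effect, so transfect both designs alongside the unmodified parent and measure spliced tat/rev relative to gag. Rescue by activators plus a histone deacetylase inhibitor would not validate your design, since that mixture can overcome Tat deficiency. Finally, include a dose series and compare designs at equal total infection, because more inoculum yields less apparent latency.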